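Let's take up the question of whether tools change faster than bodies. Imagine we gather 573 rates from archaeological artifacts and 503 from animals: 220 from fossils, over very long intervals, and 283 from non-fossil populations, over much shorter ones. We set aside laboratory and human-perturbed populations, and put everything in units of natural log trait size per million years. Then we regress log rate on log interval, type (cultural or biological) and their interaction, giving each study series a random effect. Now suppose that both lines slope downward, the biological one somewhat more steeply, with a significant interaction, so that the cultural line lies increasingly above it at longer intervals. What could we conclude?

If this analysis misled me, where would the error hide? I would first suspect the downward slopes, because rate has interval in its denominator. But that division affects both groups equally, so it cannot create a difference at matched intervals.

Next I would suspect the single line joining fossil and non-fossil clusters, since random effects would not remove a systematic offset. Roughly, a twofold offset across four orders of magnitude shifts the slope by 0.075. That could alter a small interaction, but would move the line midway between clusters, around archaeological timescales, only about 1.4-fold. To invent a substantial cultural lead, animals would need to change much more over those intermediate spans than the line predicts. Body size instead tends to fluctuate within bounds before diverging over very long spans, so a straight line would, if anything, flatter the animals. I think this artifact is unlikely, and separate cluster slopes would check it.

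I would conclude that, in these samples, artifact dimensions change faster per year than animal dimensions over comparable intervals, with the advantage growing as intervals lengthen. That fits cultural change accumulating with less reversal or constraint, although it establishes neither the mechanism nor an advantage beyond the intervals the artifacts cover.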